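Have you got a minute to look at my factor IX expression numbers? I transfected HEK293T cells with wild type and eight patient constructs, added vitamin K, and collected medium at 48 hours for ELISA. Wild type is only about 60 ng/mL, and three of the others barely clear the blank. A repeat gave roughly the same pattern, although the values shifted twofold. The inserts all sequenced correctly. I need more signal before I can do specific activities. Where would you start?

I'd start by improving wild-type expression, since 60 ng/mL is low and the twofold shift suggests variable transfection. The three consistently low variants may have real secretion defects, which are common in haemophilia B.

Run wild type and those three with a little GFP plasmid, then measure factor IX in both medium and lysate. That helps separate the likely causes:

1. Transfection is inefficient. If fewer than about 70% of cells are green, use low-passage cells at 70 to 80% confluence and endotoxin-free DNA. Start with 2 to 2.5 µg per six-well well and PEI at 3:1 by mass.

2. The vector is weak. Good GFP with little wild-type protein in either fraction points here. Check the Kozak context, and consider a CMV or CAG vector with an intron and WPRE.

3. The product is too dilute. Change to about 1 mL of serum-free medium per well the morning after transfection, add 5 to 10 µg/mL vitamin K1, and collect 48 to 72 hours later. Concentrate 10 to 20 times on a 10 kDa spin filter, then remeasure antigen. This also avoids bovine clotting factors in your activity assay.

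4. The variants are retained or poorly detected. A high lysate-to-medium ratio suggests retention, while low levels in both suggest degradation or a lost epitope. A western with a polyclonal antibody will reveal protein the ELISA misses.

You may need less protein than you expect, because 60 ng/mL is already about 1% of plasma levels. Tenfold concentration should put wild type comfortably within a chromogenic assay's range. Compare variants at matched antigen, with wild-type and mock medium processed alongside, across three transfections. Avoid chasing maximum expression, which can saturate carboxylation and lower specific activity.

If the three remain low, scale up or make stable pools, and report them as secretion-deficient if the lysates support that.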